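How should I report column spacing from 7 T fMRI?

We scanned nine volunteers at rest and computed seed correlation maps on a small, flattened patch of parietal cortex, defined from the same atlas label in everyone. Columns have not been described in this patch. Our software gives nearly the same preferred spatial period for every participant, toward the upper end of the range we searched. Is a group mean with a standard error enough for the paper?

Most people would average the best wavelet periods and take the small error as proof of a real structure. However, a wavelet search names a winner even when nothing repeats. Broad correlation cut off at a label boundary can pull it toward long periods, and your volunteers all share much the same boundary.

Make a dummy map for each person, constant inside the label, and analyze it exactly like the real one. Software that demeans will erase a constant, in which case use a smooth falloff with noise matched to your scans. Subtract each person's dummy period from their measured period, test these paired differences against zero, and publish both means and the interval on the difference. This effect has been characterized only narrowly, in optical imaging, so your own dummies must tell you its size.

Call the result column spacing only if it differs from the dummies and lightly filtered maps show recurring patches. A match leaves the question open, because real columns could happen to share that period.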